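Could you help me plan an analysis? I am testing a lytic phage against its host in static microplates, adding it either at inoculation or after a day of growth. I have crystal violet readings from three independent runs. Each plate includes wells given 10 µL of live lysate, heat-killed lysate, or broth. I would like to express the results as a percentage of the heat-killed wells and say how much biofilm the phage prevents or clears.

Your readings reflect the bacteria's response to everything you added, and even heat-killed lysate can encourage biofilm. Using it as the reference can therefore conceal stimulation and overstate clearance.

Use the broth wells instead. For each run and addition time, take blank-corrected means and compute 100 × (live − broth) / broth. Report 100 × (heated − broth) / broth as a separate treatment effect. Findings differ between laboratories, so look at heated/broth on your own plates. The two references agree only if that ratio is close to one.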